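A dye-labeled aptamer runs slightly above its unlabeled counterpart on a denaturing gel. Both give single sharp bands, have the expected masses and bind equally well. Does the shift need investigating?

No, that shift is expected. A dye and its linker add bulk and can change the net charge, so a labeled oligonucleotide commonly runs as though it were one to a few nucleotides longer. Single sharp bands, correct masses and equal binding already cover what you would want to check.

Note the offset and carry on, using the labeled aptamer itself as the full-length marker whenever you run labeled samples.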